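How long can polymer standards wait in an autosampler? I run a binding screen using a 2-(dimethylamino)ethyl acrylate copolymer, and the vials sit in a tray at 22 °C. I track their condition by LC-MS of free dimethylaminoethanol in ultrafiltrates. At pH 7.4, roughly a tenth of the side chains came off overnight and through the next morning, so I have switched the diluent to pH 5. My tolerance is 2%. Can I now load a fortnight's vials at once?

Probably not, and you should plan on about one day. A fortnight looks safe if you assume that 250 times less hydroxide means 250 times slower hydrolysis. With this polymer, the benefit is nearer sevenfold during the initial fast phase, rising to about twentyfold in the slower phase. Neighbouring amino groups probably make the ester's surroundings differ from the bulk solution, although that is unproven.

A 2% tolerance gives a budget of B = −ln(0.98) = 0.020, from which you subtract any loss already present. Dividing by an initial rate of around 0.016 per day gives roughly 30 hours at best. Nearly all your allowance goes in the fast phase, so a rate averaged over weeks would mislead you too.

That rate is only a starting estimate, so check it in your diluent. Measure the released fraction x at loading, several times on day one and daily for a week, watching the pH. Fit −ln(1 − x) against time with two slopes, k1 and k2, joined at t1. Allow B/k1 if B ≤ k1·t1, and otherwise t1 + (B − k1·t1)/k2, using upper confidence bounds on the slopes. Finally, assay an independent preparation left in the tray for that long.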